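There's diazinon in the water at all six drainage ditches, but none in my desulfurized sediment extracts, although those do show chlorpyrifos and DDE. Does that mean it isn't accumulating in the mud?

Not necessarily, because the desulfurization may have removed it. Fine copper powder can degrade diazinon, and finding chlorpyrifos and DDE doesn't show that diazinon survived. Coarse, well-rinsed granules (10 to 40 mesh) used cold largely spare it, at least in clean solvent, so they are unlikely to explain its complete absence. It could also be truly low, since it binds less strongly to sediment and is generally less persistent than those two.

Spike an extract with diazinon, split it, and desulfurize only half. Run both by GC-MS or GC-NPD, along with untreated, unspiked extract if you have some. If the treatment loses it, repeat the check with well-rinsed granules, measure diazinon without that step or remove the sulfur by GPC.

If it survives, take spiked sediment through the whole method. With recovery around 70 to 120%, you can report it as below your detection limit, ideally using the top 2 cm, where recent inputs settle.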